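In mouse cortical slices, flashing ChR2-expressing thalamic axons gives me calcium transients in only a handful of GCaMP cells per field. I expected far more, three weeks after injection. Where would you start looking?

I'd start with whether the input is simply subthreshold. Somatic GCaMP mostly reports spikes, and in quiet slices many cells receive thalamic input without firing. Patch a few silent cells within the densest axon labeling, usually layer 4 for primary sensory nuclei.

If they have solid, short-latency EPSCs, raise excitability with ACSF at 32 to 34 °C containing about 1 mM magnesium and 3.5 mM potassium. Try five to ten 2 to 5 ms pulses at 10 to 20 Hz. A little gabazine tests for feedforward inhibition, but watch for bursts.

If the EPSCs are tiny, check injection placement and light power, then allow four to six weeks for axonal expression. If you can't patch, finish with high potassium to confirm that the silent cells can report calcium.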